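Dear student,

A neutrophil spun through a density gradient lets go of some of its myeloperoxidase. An analyser that recognises neutrophils by this enzyme may then call it a monocyte, although the same machine reads fresh blood correctly. A label proven on undisturbed cells, you see, carries no guarantee for disturbed ones.

I thought of this while reading your outline.

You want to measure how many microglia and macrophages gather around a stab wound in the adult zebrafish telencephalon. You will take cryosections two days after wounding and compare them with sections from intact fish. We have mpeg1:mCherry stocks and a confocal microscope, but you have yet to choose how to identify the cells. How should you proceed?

The tempting choice is the reporter, but you would be trusting it across a change in the cells' state, which is when identifying signals can go missing. Your intact brain corresponds to fresh blood, and the wound to the spin. Any loss would fall mainly on the wounded group and understate its response.

In acutely lesioned retina, mpeg1:mCherry does miss many apparent macrophages, despite near-complete labelling in controls. The reason is unsettled, and I can only suspect the same in brain. Stain for L-plastin and count every positive cell, red or otherwise, then calculate the reporter-negative fraction in each group to test that suspicion. Before calling those cells macrophages, check neighbouring sections with Mpx for neutrophils and with H&E for vacuoles and ingested debris.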